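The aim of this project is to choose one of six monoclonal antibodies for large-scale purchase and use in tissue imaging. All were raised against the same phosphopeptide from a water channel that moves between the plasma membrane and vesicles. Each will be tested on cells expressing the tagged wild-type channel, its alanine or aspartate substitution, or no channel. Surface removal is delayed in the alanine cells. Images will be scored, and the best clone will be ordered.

Clones will not be ranked by how well they reproduce the tag in untreated cells. The abundant surface channel may lack phosphate, so that ranking could reward an antibody that ignores phosphorylation. We will trap internalized channel with a verified recycling inhibitor and favor clones that reveal it in wild type but not in equally treated alanine or empty cells. Aspartate staining will not count against a clone whose dephosphorylated and alanine blot lanes are blank. Some specific antibodies bind this substitution, which phosphatases cannot reverse, so it can stain where wild type does not.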